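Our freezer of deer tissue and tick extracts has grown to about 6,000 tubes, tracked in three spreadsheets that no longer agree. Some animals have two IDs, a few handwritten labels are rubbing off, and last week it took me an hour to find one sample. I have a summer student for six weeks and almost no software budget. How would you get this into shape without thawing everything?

I'd rebuild the inventory from what is physically in the freezer, one box at a time on dry ice, giving every tube a unique number and a fixed position. Rescue the fading labels first, since that information can't be recovered later.

In week one, archive the three spreadsheets as read-only and start a single shared workbook with sheets for animals, tubes and ID aliases. Each tube gets one row with its new number, original label text, animal, sample type, rack, box and position. The alias sheet links every old ID to one permanent animal ID. Store IDs as text so they aren't converted to dates. Then pilot two boxes to check the method and pace.

Use weeks two to four for the inventory, which means about 400 tubes a day. Keep the working box in a deep tray of dry ice, with insulated gloves and good ventilation. Photograph the box and its labels, return it, and transcribe at a desk. Number each box on both lid and base, and don't sort tubes between boxes yet.

Spend what money you have on cryogenic labels made for already frozen surfaces, because ordinary ones fall off. Relabel only failing or ambiguous tubes, leaving the old writing visible, and wipe frost off with a dry tissue, since ethanol removes ink.

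In week five, reconcile against the old sheets and field records. Have the student flag conflicts for you to decide, and mark unresolved tubes as uncertain rather than guessing. Keep week six for overruns and an audit in which you try to find 50 random tubes. If time runs short, finish the active projects and record the rest by box.

A workbook is enough at this size, though REDCap is better for many users if your institution provides it. Afterwards, keep it accurate by having one person own it and allowing nothing into the freezer without a number and position.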